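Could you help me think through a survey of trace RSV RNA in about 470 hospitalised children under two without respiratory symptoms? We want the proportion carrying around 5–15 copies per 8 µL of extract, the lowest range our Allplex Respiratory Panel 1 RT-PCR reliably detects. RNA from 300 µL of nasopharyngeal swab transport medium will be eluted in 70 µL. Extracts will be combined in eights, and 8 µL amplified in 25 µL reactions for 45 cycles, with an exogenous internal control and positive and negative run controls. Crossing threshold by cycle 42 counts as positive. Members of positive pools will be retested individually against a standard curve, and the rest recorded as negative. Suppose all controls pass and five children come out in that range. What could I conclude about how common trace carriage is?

Five of 470 is about 1.1%, but its meaning depends on how often a trace carrier survives the pooled screen. Combining eight extracts leaves only 1 µL from each child in the reaction. A child with 5–15 copies per 8 µL therefore contributes an average of about 0.6–1.9 copies, well below the range the assay reliably detects.

Even if every molecule were detected, Poisson sampling would leave about 54% of reactions empty at the bottom of that range and 15% at the top. Real losses are greater, since reverse transcription and amplification miss some molecules. As a rough illustration, an assay detecting 95% of samples at five copies would detect about 30–70% of these carriers after pooling. If it reaches 95% only at fifteen copies, recovery falls to about 10–30%. Running 45 cycles cannot recover an absent template, and the roughly fourfold concentration during extraction is already included in the stated copy numbers.

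The controls would still pass, because they show that the chemistry worked, not that a rare molecule entered the tube. Individual retesting cannot rescue children in negative pools. Some carriers will be found because they share a pool with a strongly positive child, but that helps only a minority unless many of the 59 or so pools contain one. Measurement near ten copies is also noisy enough to move children across the range boundaries, although this works in both directions and is secondary to the screening loss.

The five children would show that trace carriage occurs, but 1.1% would probably be a substantial underestimate. The true proportion could plausibly be around 2–4%, or higher, and an ordinary confidence interval would not capture this bias. Estimating it requires testing extracts individually, ideally in replicate. Failing that, a sizeable random sample from negative pools should be tested individually, and the count corrected using recovery measured in pools containing one extract spiked at 5–15 copies per 8 µL.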